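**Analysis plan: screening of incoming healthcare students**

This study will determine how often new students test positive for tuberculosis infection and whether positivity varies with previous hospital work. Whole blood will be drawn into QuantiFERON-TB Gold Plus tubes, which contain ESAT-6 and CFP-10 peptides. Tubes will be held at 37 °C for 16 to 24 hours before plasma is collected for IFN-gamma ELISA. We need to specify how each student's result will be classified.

Classification will follow the manufacturer's rules. Weak responses to ESAT-6 and CFP-10 peptides are a concern in diluted blood cultured for a week, where recombinant proteins give far more IFN-gamma. Laboratories disagree on that result, and anyone using such cultures should check it with known responders and unexposed donors. Our incubation ends within 24 hours. Peptides work in whole blood over that period, and the kit's cutoff was set for these very reagents, so it does not depend on their matching protein.

Provided that the nil value is no more than 8.0 IU/mL, a student will be positive if either antigen tube exceeds nil by at least 0.35 IU/mL and by at least 25% of the nil value. Other results will be called negative or indeterminate according to the kit's nil and mitogen criteria, and indeterminate results will be listed separately.

We will report positivity with 95% confidence intervals for students with and without previous hospital work, using the standard tubes and the unadjusted cutoff throughout.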